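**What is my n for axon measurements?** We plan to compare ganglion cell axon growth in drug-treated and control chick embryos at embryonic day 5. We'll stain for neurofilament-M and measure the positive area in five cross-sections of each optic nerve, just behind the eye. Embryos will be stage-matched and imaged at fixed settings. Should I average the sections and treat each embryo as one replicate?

**Best answer**

Averaging only helps if the signal belongs to the right cells, and you're attributing everything stained to one type. That goes wrong when the sample holds other cells sharing the marker, as in mouse colon, where some macrophages meet the staining criteria for dendritic cells and pad their numbers. Inside early chick retina, precursors of all neuronal classes express neurofilament-M and similarly pad ganglion cell counts.

You are measuring behind the eye, though. Ganglion cells are the only retinal neurons that send axons into the optic nerve, so those other precursors are absent from your sample.

Keep the stain, average the sections to one value per embryo, and compare groups with embryos as your n.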